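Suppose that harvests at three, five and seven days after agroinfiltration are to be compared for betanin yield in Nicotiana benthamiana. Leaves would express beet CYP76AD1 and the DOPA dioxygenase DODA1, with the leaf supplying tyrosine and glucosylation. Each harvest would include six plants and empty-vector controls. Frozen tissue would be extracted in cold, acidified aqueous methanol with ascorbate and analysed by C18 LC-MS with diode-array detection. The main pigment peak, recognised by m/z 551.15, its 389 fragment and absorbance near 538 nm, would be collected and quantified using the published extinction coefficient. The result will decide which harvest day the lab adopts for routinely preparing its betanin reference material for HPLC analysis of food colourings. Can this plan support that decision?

I need the collected peak to be betanin, and its amount to reflect the harvest day. Starting from tyrosine, CYP76AD1 supplies DOPA and cyclo-DOPA, and DODA1 supplies betalamic acid. Some betalamic acid will condense with amines to form betaxanthins, but those absorb near 480 nm and have different masses. Unglucosylated betanidin has a parent ion at 389 and different retention, so I would not count that either.

Next comes the glucose. Betanin is betanidin 5-O-glucoside, but no glucosyltransferase of known specificity is being supplied. The leaf's enzymes have two neighbouring hydroxyls available, and using the other gives the 6-O-glucoside, gomphrenin I. That also has m/z 551.15, loses glucose to give 389, and absorbs within a few nanometres of betanin. The leaf may well make mostly betanin, but none of my three criteria establishes that, and neither does being the largest peak.

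Once formed, betanin can also epimerise to isobetanin, again with the same mass, fragment and colour. C18 can separate these isomers, but the plan has no retention reference to say which is which. If their proportions change as the leaves age, the day with the biggest peak need not be the day with the most betanin.

During extraction, cold, mild acid and ascorbate should limit hydrolysis and oxidation, and decarboxylated products would differ in mass. A common error in the extinction coefficient would scale all days equally, leaving the ranking intact. Six plants per harvest give me an estimate of scatter. Empty-vector leaves exclude host pigments, but they make no betanidin and so cannot tell me where the glucose goes.

That leaves identity, which matters because this material will define betanin in later analyses of food colourings. A wrong assignment would be passed on to all of them. Red beet extract offers a cheap anchor, since its dominant pigment is betanin, followed on C18 by isobetanin.

I would therefore run the comparison with one addition: co-inject the collected peak from each harvest day with red beet extract, using a gradient that clearly resolves betanin from isobetanin and later isomers. The plan can then support the decision, with the day chosen only on the yield of pigment that co-elutes with beet betanin.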